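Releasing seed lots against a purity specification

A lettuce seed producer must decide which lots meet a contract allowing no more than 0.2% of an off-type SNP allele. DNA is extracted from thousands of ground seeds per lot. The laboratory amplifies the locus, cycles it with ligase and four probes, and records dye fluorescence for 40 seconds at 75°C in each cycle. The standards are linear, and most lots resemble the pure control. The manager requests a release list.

Passing every lot that resembles the control could release seed that breaches the contract. A negative result supports release only if the assay can see below 0.2%.

In real-time ligase chain reaction, that ability depends heavily on the read hold. Even 5–10°C above their predicted melting temperatures (Tms), probes probably pair fleetingly and become ligated. The false products amplify and conceal rare alleles. An extra ten seconds can roughly triple both detection and quantification limits while leaving efficiency intact. Establish the assay as follows.

1. Above all, use the briefest dependable read, which may be 15–30 seconds depending on the cycler. Begin with about 6 seconds of ligation at 54°C. Settle timing before considering other chemistry.
2. Pair a probe of Tm 65–67°C with one of 69–70°C on each strand. The product should melt at least 10°C higher.
3. Take the PCR to plateau to equalise input. Treat with exonuclease I and phosphatase, inactivate by heating, dilute 100- to 400-fold and set up ligations cold.
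4. From a melt curve, select the hottest read that leaves the product double-stranded, and test one-degree adjustments.
5. Run standards and about 25 pure samples under each condition. Fit the threshold cycles to Ct = a + b × log10(frequency). With pure-sample mean m and standard deviation s, each limit equals 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification. Adopt the condition with the lowest limits.
6. Test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero.

The mechanism is unproven and the size of the effect will vary, so redetermine both limits whenever timing changes. Then retest the lots and release those whose results, allowing for uncertainty, lie below 0.2%. Hold any lot that the assay cannot resolve.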